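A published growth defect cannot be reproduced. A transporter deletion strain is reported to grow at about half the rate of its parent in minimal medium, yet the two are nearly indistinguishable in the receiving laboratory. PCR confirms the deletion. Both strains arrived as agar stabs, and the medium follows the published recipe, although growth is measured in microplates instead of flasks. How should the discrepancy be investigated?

My best bet is that microplate conditions mask the defect, so first compare both strains in flasks and plates using the same medium and inocula. Poor aeration can slow the parent until transport no longer limits growth. Match the published flask volume and shaking, use three colonies per strain, and fit rates from blank-corrected readings in early exponential phase.

Your existing absolute growth rates are the quickest clue. If the parent is slower than published, suspect conditions that hold it back. If the mutant is faster than published, suspect a nutrient bypass or a suppressor. Should flasks restore the difference, use them, or try 100 µL per well with faster shaking for an aerobic organism.

The next candidate is the medium or carryover. Rich precultures leave nutrients and internal stores, while water and reagents contribute trace metals that no recipe lists. Preculture twice in minimal medium, wash, and start at OD600 0.01 or below. Also test the transported substrate at tenfold and hundredfold lower concentrations, since secondary uptake systems often compensate when it is plentiful. If it is the carbon source, use smaller reductions so that growth stays measurable.

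A suppressor is the third possibility, because cells keep growing in stabs and a twofold defect strongly favours compensating mutations. Your PCR would still look correct. Streak from the original stab onto minimal agar, look for mixed colony sizes, and test and freeze both types, taking care to include the small ones. Unless you have already done so, run PCR with primers inside the deleted gene to exclude parental contamination or a retained copy.

If the strains still match, ask the authors for fresh cultures from their frozen stocks, some of their medium and their raw curves. Testing both strain pairs in both media separates strain effects from medium effects. Sequence the genomes if the difference follows the strains, and rebuild and complement the deletion, since the published defect could have come from a secondary mutation.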